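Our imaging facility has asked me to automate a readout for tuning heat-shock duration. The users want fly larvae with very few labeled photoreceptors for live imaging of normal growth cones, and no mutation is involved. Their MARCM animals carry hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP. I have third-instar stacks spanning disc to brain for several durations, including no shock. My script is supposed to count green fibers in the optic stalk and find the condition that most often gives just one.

A raw count could pick a condition that makes no clones at all. Bolwig's nerve should be green regardless of Tub-Gal80, giving me one fiber for free. I will mask the bundle that runs from the mouth hook side to the larval optic neuropil without any disc cell bodies, then require each remaining fiber to connect to a labeled disc cell. This expectation rests on little evidence, so I will inspect the unshocked stacks first. Those without clones should show the nerve and score zero after masking.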